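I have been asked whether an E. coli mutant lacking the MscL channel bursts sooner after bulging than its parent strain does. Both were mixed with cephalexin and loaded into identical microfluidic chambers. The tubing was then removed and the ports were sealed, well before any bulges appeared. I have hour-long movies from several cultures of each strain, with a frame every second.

Most people would simply time the bulges and compare strains, and that is right here. Under perfusion I would worry about flow detaching bulges, leaving them to persist without growth, and I would score that outcome and use a matched flow-only control. These chambers were sealed before bulging, so neither strain's bulges experienced flow.

I will measure from a radius of 0.2 μm until rupture, censor unfinished tracks, and compare mutant with parent using bootstrap intervals and a log-rank test. The existing parent movies are the appropriate control.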